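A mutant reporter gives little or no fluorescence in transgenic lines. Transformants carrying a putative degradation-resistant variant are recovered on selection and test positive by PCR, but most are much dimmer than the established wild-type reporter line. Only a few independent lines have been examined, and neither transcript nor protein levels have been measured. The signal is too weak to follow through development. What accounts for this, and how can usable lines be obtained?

My best bet is ordinary variation between insertions, including silencing. A few new transformants often look poor beside an established line that was probably picked for its brightness, and selection and PCR show only that the DNA is there. Primary transformants may also be hemizygous while the reference is homozygous.

The next possibility is that the stabilized protein is harmful, so only weak expressers survive. Suspect this if transformants are scarce or the brighter ones are abnormal. Alternatively, the mutation may impair folding or the construct may carry an error, making the variant less abundant or nonfluorescent.

Sequence the whole plasmid first, then measure transcript by RT-qPCR and protein with an antibody to the fluorescent tag in your existing lines. Low transcript points to position effects, silencing or selection against expression. Normal transcript with little protein suggests instability or poor translation, and rescue by a proteasome inhibitor supports instability. Plenty of full-length protein with little signal suggests misfolding or quenching in an acidic compartment. A transient assay of both constructs with a second color as a reference is a quick cross-check, since equal or greater brightness from the mutant largely clears the construct.

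To get usable lines, transform mutant and wild type side by side in the same vector and screen 20 to 30 independent lines of each by fluorescence. Keep at least three with single insertions and stable signal in the next generation, or use a defined landing site if your organism has one. Record recovery rates too, because a shortage of mutant lines is your clue to toxicity.

If it looks toxic, use an inducible or tissue-specific promoter, or disable the protein's activity while leaving its degradation signal region intact. If the protein itself is unstable, try a more conservative substitution or move the tag. If it carries many lysine to arginine changes in one folded domain, try them singly or in small sets, since together they may lower its abundance and hide a stabilizing change. For lines that are merely faint, a brighter tag such as mNeonGreen may be enough.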